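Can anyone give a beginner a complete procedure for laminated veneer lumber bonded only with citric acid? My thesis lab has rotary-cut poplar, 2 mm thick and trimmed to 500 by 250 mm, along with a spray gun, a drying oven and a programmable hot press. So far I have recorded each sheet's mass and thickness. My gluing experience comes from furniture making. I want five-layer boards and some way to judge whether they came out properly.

The furniture habit to drop is spreading both halves of a joint. Here, one half gets acid and the other stays untreated, since two equally coated surfaces are liable to come apart badly. The acid works by esterifying hydroxyl groups in the wood itself, so the surfaces must meet tightly, and there is no glue layer to build up.

1. Pick five smooth, low-density sheets, which absorb more evenly.
2. Dissolve citric acid in water to 50% by mass.
3. Multiply the face area in square metres by 134 to get grams of solution. Yours is 0.125 × 134, or about 16.8 g, which supplies 67 g/m² of acid.
4. Put one sheet well away from the spray. Apply that amount to a single side of each of the others, protecting their backs, and pencil a mark on the sprayed sides.
5. Give the veneers six hours in the oven at 60 °C.
6. Pile up the four sprayed sheets with every mark facing the ceiling and the grain aligned. The reserved sheet goes on last.
7. Program 180 °C, with 5 minutes at 1.5 MPa, 10 minutes at 3.0 MPa, 2.5 minutes at 1.5 MPa and 2.5 minutes at 0.5 MPa.
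8. Saw the edges, look for gaps, and check that dry shear reaches at least 1 N/mm².

Dark brown joints are normal. Expect density to rise by roughly a quarter, and thickness to swell by about a tenth after a day in water. If layers lift, rule out a reversed sheet or overspray before using more acid.

These settings are not optimised, and the case against coating both sides is only qualitative. Doing so also doubles the acid, so quantity could be the culprit. To find out, make replicate boards with the whole dose on one side, half on each and the whole dose on each, all dried and pressed alike. Wet strength needs separate testing.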